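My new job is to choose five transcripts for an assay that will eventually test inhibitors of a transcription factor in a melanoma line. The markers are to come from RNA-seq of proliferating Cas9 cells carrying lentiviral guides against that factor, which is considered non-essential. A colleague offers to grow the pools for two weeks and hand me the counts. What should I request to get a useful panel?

I need day 4 RNA, or I could miss the best markers. In mouse Hoxb8-FL pools, the response to losing Gata3 is clear three to five days after infection and disappears from day seven. Whether our melanoma cells do likewise is an open question, and labs get different results. I'll therefore have the same cultures sorted on days 4 and 14, each against same-day safe-locus controls. A flat two-week profile alone wouldn't show that the factor regulates little. Unless the response lasts undiminished, I'm picking my five from day 4.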